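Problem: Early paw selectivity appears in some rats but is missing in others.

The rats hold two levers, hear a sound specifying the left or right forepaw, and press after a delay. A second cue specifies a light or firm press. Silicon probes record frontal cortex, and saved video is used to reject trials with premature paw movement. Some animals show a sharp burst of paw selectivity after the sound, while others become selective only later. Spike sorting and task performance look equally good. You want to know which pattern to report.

Possible cause: Some rats twitch the instructed paw too slightly to trigger rejection. The motor command or its sensory feedback then looks like a response to the instruction. A tighter threshold may still admit such twitches, so test whether the remaining motion is informative.

Diagnosis:

1. Extract continuous luminance and centroid traces for each paw. Reference them to before the sound, since a later reference can conceal an early twitch.
2. For each rat separately, using accepted trials only, predict the instructed paw from these traces with cross-validated linear discriminant analysis. Cover cue and delay, and compare with shuffled labels. This is the most important test.
3. Decode press force too, to learn whether that instruction is affected.
4. Plot each paw separately against the time course of neural selectivity, because only one may move.

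Label selectivity as possibly movement-related wherever motion predicts the paw. Base planning claims on rats whose motion is uninformative, and check whether they have the burst at all.

If the rats still disagree:

1. For each area, fit demixed principal component analysis, which separates activity by task factor, to each rat and to the pooled neurons. Cross-validate regularization and extract enough components to cover most variance, perhaps 30.
2. Concatenate each component's time courses across conditions. Retain pooled components with an absolute correlation of at least 0.6 with some component in every rat, and try nearby cutoffs.
3. Rebuild each rat's activity as FDX, where X holds its centered rates and D and F hold its neurons' retained decoder and encoder weights. Retest selectivity.
4. List the discarded components, their variance, and the rats responsible.

Limits: This filter removes real individual differences and keeps shared artifacts, so it partly creates agreement. A match between twitches and bursts is only correlational. Isometric pressing requires electromyography to exclude, and sessions without saved traces leave small movements unexcluded.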